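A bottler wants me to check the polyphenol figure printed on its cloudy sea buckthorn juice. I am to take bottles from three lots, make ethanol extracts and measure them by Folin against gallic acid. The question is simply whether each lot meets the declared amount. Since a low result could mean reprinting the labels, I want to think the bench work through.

I could fail a lot through my order of work alone. With this juice, passing the extract through nylon before the Folin reaction lowers the result by around a fifth to a third compared with filtering afterwards. Sonicating in ethanol does not prevent that, and a hard spin beforehand reads slightly lower still.

My preparation will be 1 mL of juice, strained through 400 mesh cloth, sonicated for 30 min with 4 mL of absolute ethanol. I will develop the colour with the fine solids still present, pass the finished mixture through 0.22 μm Nylon 66 and measure at 760 nm. The gallic acid standards and reagent blanks go through the same type of membrane, as does a sample blank lacking Folin reagent.

A bigger number does not establish the true polyphenol content, so I should also ask how the label figure was obtained. If it came from a clarified extract, I will run that preparation alongside for a fair comparison. My main result for each lot will come from filtering after the reaction, and the certificate will say so.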